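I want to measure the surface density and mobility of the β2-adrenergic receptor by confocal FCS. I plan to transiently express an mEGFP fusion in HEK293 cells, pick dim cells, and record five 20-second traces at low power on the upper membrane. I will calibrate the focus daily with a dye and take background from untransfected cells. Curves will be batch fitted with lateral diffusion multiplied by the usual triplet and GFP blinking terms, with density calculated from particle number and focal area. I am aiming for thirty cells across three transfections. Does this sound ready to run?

The mobility measurement looks sound. A receptor diffusing at around 0.1 µm²/s crosses the focus in roughly 100 milliseconds, well clear of triplet and blinking relaxation. Each trace covers only about two hundred crossing times, but five per cell across thirty cells should give a usable average. Low power limits bleaching, and untransfected cells supply the background correction that dim cells need, although your densities will describe only that selected population.

The larger risk is assigning all the GFP signal to the surface. The focus extends about a micron axially, so it also samples cytoplasm, where transiently expressed receptor can sit in endoplasmic reticulum and vesicles, possibly alongside cleaved GFP. Untransfected cells cannot report this signal. Fast intracellular motion could be absorbed by a freely fitted blinking term, while slow motion could pass for surface diffusion. Either could give a convincing fit with the wrong particle number. This receptor usually reaches the surface well, so I expect a moderate bias, but I cannot tell its size in your cells.

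Focusing matters for a related reason. The dye gives you the beam's narrowest width, and a membrane above or below that plane sees a larger spot, inflating both particle number and diffusion time. Fluorescence beneath the membrane can pull the brightest plane inward, making this error systematic.

I would run it, adding a quick axial intensity scan before each recording. Choose a spot over the nucleus, where the cytoplasm is thin, focus on the membrane peak, and accept the position only if that peak is sharp with no shoulder on the inner side. Before batch fitting, also inspect the first transfection's curves individually. If the blinking time drifts into milliseconds or the residuals show structure there, include a separate fast component and calculate density from the slow component's amplitude, corrected for background and estimated intracellular signal.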